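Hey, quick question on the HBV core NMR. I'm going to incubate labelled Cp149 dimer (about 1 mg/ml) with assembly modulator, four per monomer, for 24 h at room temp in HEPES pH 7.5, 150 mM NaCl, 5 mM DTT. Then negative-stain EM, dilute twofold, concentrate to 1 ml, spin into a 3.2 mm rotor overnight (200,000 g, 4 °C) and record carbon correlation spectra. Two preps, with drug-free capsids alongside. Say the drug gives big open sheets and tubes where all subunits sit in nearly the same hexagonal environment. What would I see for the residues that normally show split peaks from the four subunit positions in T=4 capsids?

The splitting in T=4 capsids arises because subunits A to D occupy slightly different environments, so the comparison depends on what else distinguishes the two samples.

Both undergo ultracentrifugation, but its effects need not cancel, since open sheets are more fragile than closed shells and EM precedes the spin. To change the answer, however, sedimentation would have to rearrange the local contacts of a substantial fraction of subunits. Flattening tubes or breaking sheets into pieces containing hundreds of dimers leaves most contacts intact, and the high protein concentration in the pellet favours assembly. A major effect is unlikely, and EM of resuspended sediment would reveal gross damage.

The drug also perturbs shifts directly, and partial occupancy could create new splitting. With roughly 60 µM monomer and 240 µM drug, a reasonably tight binder should remain near saturation after twofold dilution.

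The split resonances should therefore collapse to essentially one cross-peak per correlation, carrying their combined intensity, while the drug-free capsids retain up to four components. Residual variation in curvature may broaden it slightly. It need not lie at the average capsid position, and residues around the binding pocket and interdimer contacts may shift appreciably.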